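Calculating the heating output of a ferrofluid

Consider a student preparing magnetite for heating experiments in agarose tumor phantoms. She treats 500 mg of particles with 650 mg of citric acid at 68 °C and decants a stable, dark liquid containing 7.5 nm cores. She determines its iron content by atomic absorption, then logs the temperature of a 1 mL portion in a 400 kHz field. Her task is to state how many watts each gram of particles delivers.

The proper denominator is the magnetic oxide that survives treatment. Etching by warm citric acid often leaves roughly half the iron in complexes or ultrasmall fragments, which absorb in the spectrometer but scarcely heat.

She therefore records a magnetization curve on a frozen aliquot, removes the diamagnetic background and takes the zero-field intercept, m₀, of the high-field line. The aliquot contains m₀/σ kilograms of magnetic oxide, where σ is about 50 A·m²/kg at this size. She scales to 1 mL, converts to grams and divides her heating power by that mass. Atomic absorption serves as a cross-check.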